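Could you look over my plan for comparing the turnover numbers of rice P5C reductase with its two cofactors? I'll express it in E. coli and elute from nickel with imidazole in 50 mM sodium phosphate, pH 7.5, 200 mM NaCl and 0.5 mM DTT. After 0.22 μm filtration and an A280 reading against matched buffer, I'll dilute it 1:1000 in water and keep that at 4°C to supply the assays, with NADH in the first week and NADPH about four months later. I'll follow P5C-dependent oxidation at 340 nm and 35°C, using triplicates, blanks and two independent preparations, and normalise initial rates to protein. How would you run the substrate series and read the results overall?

Let's follow the enzyme into the fridge. Dividing rate by protein gives a turnover number only if that protein is still present and active. Storage at 4°C often works for concentrated, buffered stocks, but our dilution leaves 50 μM phosphate, 0.2 mM NaCl and 0.5 μM DTT, with protein at roughly micrograms per millilitre. We have practically no buffering or reducing protection, and the tube walls can adsorb a substantial share.

Over four months, we should expect activity to fall by an unknown and possibly large amount. Because only NADPH gets the aged enzyme, that loss will look like a cofactor effect. Both preparations will share the bias, and the original A280 cannot reveal it.

So we should assay both cofactors on the same day, freshly diluting concentrated stock into buffer with carrier protein. If the gap is unavoidable, we freeze aliquots and repeat NADH alongside NADPH. We vary each cofactor from roughly 0.2 to 5 times its Km at several concentrations of freshly neutralised P5C, keeping salt constant and absorbance in range. We then fit Vmax at saturation of both substrates, convert using 6.22 mM⁻¹ cm⁻¹, and divide by subunit concentration, reporting both kcat and kcat/Km. As planned, the comparison would probably understate NADPH turnover.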